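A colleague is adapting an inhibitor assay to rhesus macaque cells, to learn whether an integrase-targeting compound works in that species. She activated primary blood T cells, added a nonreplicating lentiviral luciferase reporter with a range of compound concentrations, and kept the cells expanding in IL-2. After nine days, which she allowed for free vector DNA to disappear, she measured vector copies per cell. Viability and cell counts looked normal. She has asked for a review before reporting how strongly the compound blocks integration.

The harvest date needs to change before this can be called an integration assay. In dividing human primary T cells, those expressing even a single-round HIV reporter appear to be outgrown, whereas those with silent proviruses persist. If her compound also silences proviruses, her vehicle wells may have lost copies that her treated wells kept. That can make a good inhibitor look inactive or even stimulatory. Healthy cell counts do not exclude it, and a more specific PCR on the day 9 DNA would not undo it.

The evidence comes from few human donors, and the outgrowth is inferred, so she should test whether her macaque cultures behave this way.

She should set up vehicle, the compound series and a raltegravir series at matched multiples of each drug's IC50. Around day 3, she should sample every culture for nested Alu-LTR qPCR, normalized to a single-copy gene, with the assay validated for macaque DNA and her vector. This assay excludes unintegrated DNA without any need to wait. Dividing treated copies per cell by vehicle copies per cell gives the values for her integration curve. Protein-normalized luciferase from that harvest, expressed relative to vehicle and divided by the integration ratio, estimates expression per provirus.

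Around day 7, she should assay the same cultures again. Retention at each dose is day 7 copies per cell divided by day 3 copies per cell. Treated retention divided by vehicle retention is the factor by which waiting inflates residual integration. If it climbs with dose, her late numbers measure persistence. If it stays near one, a day 7 harvest is acceptable in this system.

Late DNA that falls with raltegravir but not with her compound would favor selection over leftover free DNA, although high raltegravir doses can also leave quiet, stable proviruses. Adding days 2 and 4 would show whether her early sample is already drifting.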